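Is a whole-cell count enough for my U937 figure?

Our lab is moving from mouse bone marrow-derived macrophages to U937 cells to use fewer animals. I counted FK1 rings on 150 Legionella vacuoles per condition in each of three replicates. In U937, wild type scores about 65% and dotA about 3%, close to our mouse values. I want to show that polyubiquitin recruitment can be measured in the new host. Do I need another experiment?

No, you can plot those counts with both controls. Extra work is needed when antibody staining of the cytosol swamps the wild-type rings, in which case you stain vacuoles recovered from a postnuclear supernatant. Your wide separation between wild type and dotA shows that the rings are detectable, and 65% sits within the roughly 55–80% expected for these two hosts scored intact. U937 cells do not behave this well in every lab, so include both strains and glance at the cytosol in each new run.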